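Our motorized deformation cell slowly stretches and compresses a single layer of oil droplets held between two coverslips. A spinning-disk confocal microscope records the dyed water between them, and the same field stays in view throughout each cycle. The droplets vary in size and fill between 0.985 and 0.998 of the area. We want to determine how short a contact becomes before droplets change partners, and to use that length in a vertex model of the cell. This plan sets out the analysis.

The primary measurement will be the length at which each contact starts to collapse rapidly. The usual geometric estimate assumes smooth shrinkage until the two water-filled junctions meet. Yet a slow motor does not ensure slow contacts. Even between non-adhesive droplets, a flat segment roughly as long as a junction is wide can disappear within tens of milliseconds. A model that waits for junctions to meet then overstates the deformation at yield.

1. We will trace flat length, junction width and junction center separation through many exchanges, marking where shrinkage accelerates. Changing the acquisition rate and motor speed separately will test whether that threshold holds.
2. Each recording will get its own packing fraction φ from the equatorial slice, because small packing changes shift yielding.
3. Droplet centers will be triangulated. Each triangle's elongation tensor Q will lie along its long axis with magnitude ln(aspect ratio)/2, and we will take the area-weighted mean.
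4. The reversible share of deformation will be f = (dQxx/dt)/Vxx, using the pure shear rate Vxx and a derivative that follows the flow. Both will be time-averaged before division, keeping stretching and compression separate.
5. Fitting f = 1 − 0.5 exp[(q−Q*)/λ], with q = sign(Vxx)Qxx, will give the yield elongation Q* and width λ. Integrating dQxx/dt = fVxx must reproduce the recorded shapes.
6. Quasistatic vertex simulations will match our polydispersity and strain amplitude while scanning the center separation cutoff ℓ = α√((1−φ)/ρ), where ρ is droplets per area. We will fit α to the measured Q*(φ) and compare the cutoff with step 1.

We anticipate about twice the classical α of 2.0, although that expectation is model dependent and comes from a single emulsion system. Where ℓ√ρ exceeds about 0.3, probably below φ ≈ 0.995, the simulations are unreliable and we will use imaging alone. Cycles that outpace droplet relaxation will be excluded from the yielding fits.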